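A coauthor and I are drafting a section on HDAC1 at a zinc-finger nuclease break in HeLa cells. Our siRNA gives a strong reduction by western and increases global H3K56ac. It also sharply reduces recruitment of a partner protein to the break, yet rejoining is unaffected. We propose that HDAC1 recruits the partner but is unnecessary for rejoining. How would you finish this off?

Test whether HDAC1 itself still arrives. Partner recruitment may fail at a depletion that leaves enough enzyme for rejoining, and blots cannot reveal what remains at one break.

Follow HDAC1 and H3K56ac per total H3 by ChIP beside the cut, from uncut cells through late repair. Using percent input minus IgG, divide knockdown occupancy by non-targeting occupancy whenever the latter clearly exceeds background.

Look for background occupancy and persistently high acetylation. Late arrival with falling acetylation suggests residual activity, so call the requirement unresolved and repeat these checks in a knockout.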